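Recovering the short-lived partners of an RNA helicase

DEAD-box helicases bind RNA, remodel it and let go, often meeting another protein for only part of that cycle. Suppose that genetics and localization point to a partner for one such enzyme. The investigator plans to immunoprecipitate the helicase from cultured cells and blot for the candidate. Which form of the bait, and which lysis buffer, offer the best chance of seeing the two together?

Begin with the wild-type enzyme. Changing the motif II glutamate to glutamine (E→Q) is tempting because it traps Vasa with Siwi. Yet DDX43 E→Q, which clamps RNA when ATP is present, recovers less Ago3 than wild type in pull-downs without added ATP.

Lyse in 30 mM HEPES-KOH (pH 7.3), 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors, omitting magnesium and ATP. Bind for an hour at 4°C and wash three times in that buffer. Substituting EDTA for magnesium improves recovery of both wild-type complexes in one silkworm cell line, and may help elsewhere.

Nucleotide also deserves a test, since some partners require it and others are displaced by it. Divide one harvest among the EDTA buffer, a version with 5 mM magnesium acetate in place of EDTA, and a version with magnesium plus ATP or AMP-PNP. Give each an IgG or tag-only control. Adopt the buffer that yields the most partner above background per unit of recovered bait.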